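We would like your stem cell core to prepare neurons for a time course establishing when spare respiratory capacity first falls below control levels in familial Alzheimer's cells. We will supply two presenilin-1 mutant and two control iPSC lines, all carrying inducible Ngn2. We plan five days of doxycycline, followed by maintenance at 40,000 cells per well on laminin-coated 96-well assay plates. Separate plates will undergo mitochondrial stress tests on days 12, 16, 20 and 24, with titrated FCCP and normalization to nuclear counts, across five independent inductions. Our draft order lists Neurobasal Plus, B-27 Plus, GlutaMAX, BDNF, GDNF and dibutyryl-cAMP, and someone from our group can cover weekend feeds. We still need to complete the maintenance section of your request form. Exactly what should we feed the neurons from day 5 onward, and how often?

The obvious choice is the drafted medium with half changes two or three times weekly. It should support healthy neurons, but it was designed to maximize survival, whereas this experiment must detect when a weakness emerges.

Titrated FCCP addresses unequal uncoupling, nuclear counts address unequal cell numbers, and five inductions address batch variation. None addresses a medium that protects the mutants. B-27 formulations contain antioxidants, classically vitamin E, glutathione, catalase and superoxide dismutase. If oxidative stress contributes to the presenilin-1 deficit, these could delay or hide its onset. That is an inferred risk, and findings on it are mixed across laboratories, but it bears directly on the measurement.

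Removing antioxidants could instead harm young neurons, although dense plating and neurotrophins should help. BDNF and GDNF are therefore worth retaining. Dibutyryl-cAMP is less defensible, because Ngn2 neurons do not require it and cAMP signaling can promote mitochondrial biogenesis. High glucose may favor glycolysis, but FCCP still drives maximal respiration, and lowering glucose risks depletion in small wells. Feeding time also matters, since a weekday schedule would leave different intervals before each assay.

The form should specify standard Neurobasal with 2% B-27 Minus Antioxidants, 1× GlutaMAX, 10 ng/mL BDNF and 10 ng/mL GDNF, replacing both Plus products and omitting dibutyryl-cAMP and doxycycline. On day 5, make a gentle, near-complete change to 200 µL per well. Replace 100 µL on day 7 and every second day through day 23, including weekends, so that every assay falls 24 hours after a feed.

Two precautions are warranted. Pilot all four lines through day 24 to confirm that the controls stay healthy. In the first induction, also include matched wells with antioxidant-containing B-27 to test for masking.

Any deficit is expected to appear as early or earlier without antioxidants. Confidence in that direction is moderate, but whether it appears by day 24 is uncertain, and the onset will be specific to this medium.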